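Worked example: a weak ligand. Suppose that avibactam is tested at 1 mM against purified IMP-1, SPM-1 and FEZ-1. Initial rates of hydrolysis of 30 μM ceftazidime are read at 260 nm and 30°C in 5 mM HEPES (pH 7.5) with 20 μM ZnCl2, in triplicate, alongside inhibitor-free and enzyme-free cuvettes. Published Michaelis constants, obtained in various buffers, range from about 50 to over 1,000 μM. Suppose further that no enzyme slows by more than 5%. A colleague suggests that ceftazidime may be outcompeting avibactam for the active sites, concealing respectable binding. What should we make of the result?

A substrate and a competitive inhibitor both bind free enzyme, so the protection a substrate gives depends on its concentration relative to its Michaelis constant. It raises the inhibitor concentration needed to halve the rate by a predictable factor:

IC50 = Ki × (1 + [S]/Km)

The colleague's suggestion therefore requires ceftazidime to be present far above its Km. Here it is at 30 μM, below even the lowest published value. With a Km of 50 μM, it occupies about 38% of the active sites and weakens apparent binding 1.6-fold. With a Km of 1,000 μM, it occupies about 3% and has almost no effect. Most of the enzyme is available to avibactam in either case.

We can now put a limit on binding. If 1 mM avibactam slows the reaction by no more than 5%, its IC50 must be at least about 19 mM, assuming simple competition. Dividing by 1.6 gives a Ki of roughly 12 mM or more in the least favourable case. By comparison, a modest inhibitor with a Ki of 100 μM would have cut the rate by about 86%, which could hardly be missed.

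The published constants come from different buffers, but there is ample room for that. Even if the true Km were ten times below the lowest reported value, Ki would still exceed about 2.5 mM. To conceal a Ki of 100 μM, the Km would have to be below 0.2 μM, some 300 times lower than any of those reported. A change of buffer is not a plausible source of such a shift.

Competition from ceftazidime does not explain the result. Avibactam does not appreciably inhibit IMP-1, SPM-1 or FEZ-1 under these conditions, and any rapidly reversible binding at their active sites is very weak, with a Ki of roughly 10 mM or higher.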